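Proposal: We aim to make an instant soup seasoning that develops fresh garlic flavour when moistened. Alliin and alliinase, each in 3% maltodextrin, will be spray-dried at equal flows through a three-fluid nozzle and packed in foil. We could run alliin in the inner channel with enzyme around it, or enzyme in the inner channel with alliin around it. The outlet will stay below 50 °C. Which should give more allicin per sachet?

Review: Both options leave a bulky catalyst and a small reactant briefly together in water, so what matters is where each travels as that water leaves. A shrinking droplet tends to strand sluggish molecules at its surface, where they are soon locked in solid. Mobile ones escape toward the interior, which remains liquid longest. Depending on the starting positions, this sorting can either separate the partners or bring them together.

Alliinase is the sluggish partner and alliin the mobile one. Your second option probably sends alliin into the very place where enzyme stays active longest, so that some of the flavour is generated and lost before packing. That movement is inferred, but the practical penalty for this pair is more than a fifth of the allicin. Enclosing the enzyme buys little in return, because it tolerates mild drying in maltodextrin well.

Take the first option, with alliin inside and alliinase outside. Begin at 2.5 mL/min per feed and a 120 °C inlet, with alliin at 1–4% of the carrier mass and enzyme at about a tenth of the alliin mass. Before filling sachets, dissolve a sample, wait an hour, and check that it releases as much allicin as an equivalent blend of separately dried powders.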